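A normal PCR band, my dear student, is easily mistaken for a normal fly. After a transposon is excised, a line can pass that test yet lack detectable protein, possibly because of a small, distant regulatory lesion. Insisting on an obvious deletion throws that mutant away. Any rule that equates small with unimportant risks such a loss.

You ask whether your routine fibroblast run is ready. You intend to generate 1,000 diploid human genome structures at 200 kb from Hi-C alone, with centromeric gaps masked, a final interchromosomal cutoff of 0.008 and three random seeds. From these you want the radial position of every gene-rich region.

One of those settings also dismisses evidence by size, and so will miss everything that is slight but consequential. Your overlooked mutants are the rare contacts between chromosomes. Unlike the flies, they needn't be examined singly, because their importance lies in their combined pull. Without them, radial profiles are distorted, and you would report misplaced regions from all three seeds.

Change that setting before you launch. Even 0.008 omits contacts that you need, so add further stages down to about 0.002, and don't be put off by their appearing in only two structures. The figure comes from clean simulated maps, so check your finished positions against lamin DamID or FISH kept out of the fit.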